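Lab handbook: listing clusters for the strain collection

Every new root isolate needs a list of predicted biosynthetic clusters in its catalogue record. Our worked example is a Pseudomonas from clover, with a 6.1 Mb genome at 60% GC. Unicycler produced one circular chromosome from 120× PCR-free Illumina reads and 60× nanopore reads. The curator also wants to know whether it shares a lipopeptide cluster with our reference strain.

Use the existing Unicycler assembly. Assemblers that start from short reads can drop whole clusters when extreme GC leaves holes in Illumina coverage, particularly above 70%. This isolate is 60% GC, where that loss is not expected, so its record needs no separate long-read assembly.

1. Run the usual completeness, contamination and read-mapping checks. Assembly performance differs among labs, and these checks show how our own run went.
2. Annotate the chromosome and run antiSMASH. Keep the collection's standard settings so that records remain comparable.
3. Inspect the cluster boundaries. A cluster crossing the start of the circular sequence can appear as two and inflate the count.
4. Search for the reference lipopeptide cluster by nucleotide alignment. Check its full length, because unrelated clusters can share similar domains.
5. Enter a full match as "present" and no match as "not detected in this Unicycler assembly". This wording tells later users what was searched.
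6. Save the software versions and raw reads with the record, so that others can repeat the analysis.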